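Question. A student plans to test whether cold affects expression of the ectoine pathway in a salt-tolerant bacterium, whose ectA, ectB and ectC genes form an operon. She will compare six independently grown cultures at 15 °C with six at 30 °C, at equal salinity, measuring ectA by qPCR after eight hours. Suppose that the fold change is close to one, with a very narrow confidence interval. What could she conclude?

Model answer. A null result usually raises doubts about statistical power, but a narrow interval from independent cultures answers those.

The difficulty is that the claim covers several components while the measurement covers one. A shared promoter gives genes a common starting point without guaranteeing equal changes in their RNA. Under a single stress, some may decrease, some increase and some stay put. The probable explanations include promoters within the operon, incomplete transcription and uneven breakdown of the message. The evidence is slender and concerns a starved cyanobacterium, so it gives a reason to check this organism without predicting the outcome.

In her design, ectA is the proxy, and ectB and ectC go unobserved. If either responds, the statement that cold leaves the pathway's expression alone would be a false negative. The narrow interval shows how precisely she knows ectA, and says nothing about how typical it is.

She could conclude only that ectA RNA changes little, if at all, at eight hours, and should state that its neighbors may differ despite co-transcription. To go further, she should assay ectB and ectC in the remaining cDNA, then follow all three through cooling and rewarming, along with growth and ectoine per cell. She should fit ΔCq against gene, treatment, time and their interactions, with random effects for culture and RNA sample. Interactions involving both gene and treatment would indicate divergence. A verdict of no effect requires every gene's interval to rule out a meaningful change.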